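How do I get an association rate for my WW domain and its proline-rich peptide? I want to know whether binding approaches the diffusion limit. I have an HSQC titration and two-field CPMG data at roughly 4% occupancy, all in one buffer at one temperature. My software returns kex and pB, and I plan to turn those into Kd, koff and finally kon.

Secure pB first. If the complex interconverts between conformations, its R2 rises, and software assuming equal R2 values underestimates pB despite returning correct shifts. Your kon could be roughly tenfold low, although that size rests on thin evidence. Peaks still weak near saturation are the warning.

Using the titration Kd and total site and peptide concentrations P and L, set S = P + L + Kd and lock pB = [S − √(S² − 4PL)]/(2P). Fit the Bloch-McConnell equations with independent free and bound R2 values. Then calculate koff = (1 − pB)kex and divide by the titration Kd to obtain kon.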